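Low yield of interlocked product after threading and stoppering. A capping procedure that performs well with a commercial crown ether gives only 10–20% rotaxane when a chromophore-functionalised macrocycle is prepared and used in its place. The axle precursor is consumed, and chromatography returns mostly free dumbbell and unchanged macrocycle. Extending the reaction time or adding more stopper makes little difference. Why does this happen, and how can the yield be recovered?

The modified crown probably binds the axle more weakly, so you mostly cap unthreaded material. Bulky or electron-withdrawing substituents can both do this, and extra time or stopper cannot thread a finished dumbbell. Check by NMR of a 1:1 crown and axle mixture at reaction concentration.

- If little complex forms, work near 0.1 M with two to three equivalents of crown in dry dichloromethane, and cap at 0 °C. For ammonium axles, use a weakly coordinating anion and minimise base.
- If the complex grows slowly, equilibrate overnight before capping.
- If the crown alone gives broad, concentration-dependent signals, suspect aggregation and try chloroform or a little acetonitrile.

The excess crown is recoverable. Failing that, make the rotaxane with a crown bearing a small handle and attach the chromophore afterwards.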